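When a score depends partly on an incidental trait, groups that differ in that trait seem to differ in whatever the score is meant to measure.

Microscopists use correlation to ask whether two proteins lie together. At very high resolution, a scarce protein appears as faint, scattered dots. This noise probably drags the correlation towards zero, so a change in amount can resemble a change in position.

Psychologists count choices of the poorer option as exploration. Just after the rewards are swapped, the poorer option is usually the familiar one. A creature of habit thus earns a high score without exploring any more than others.

Exercise

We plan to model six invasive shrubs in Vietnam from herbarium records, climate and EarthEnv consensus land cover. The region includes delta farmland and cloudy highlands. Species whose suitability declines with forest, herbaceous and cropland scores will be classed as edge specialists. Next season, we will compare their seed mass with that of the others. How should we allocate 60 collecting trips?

Solution

The allocation presumes that the grouping score measures one thing. Otherwise, species will be sorted partly by something irrelevant. Disagreement among source maps acts like scarcity or habit, and apparent edge preference like the misread score. Shrubs from poorly classified highlands can decline with every class, so the trips might really compare highland with lowland seeds. More replication would only sharpen the wrong contrast.

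Settle the groups before booking travel. Consensus values express map agreement as well as cover, and uniformly negative responses may track uncertainty. Map the highest class value in every pixel, with open water excluded and dropped land classes restored. For each species, compare suitable sites and presences with the background. Where values are low, leave the species unassigned and use the first trips to see whether its sites really are edges. Divide the remaining trips between the verified groups.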